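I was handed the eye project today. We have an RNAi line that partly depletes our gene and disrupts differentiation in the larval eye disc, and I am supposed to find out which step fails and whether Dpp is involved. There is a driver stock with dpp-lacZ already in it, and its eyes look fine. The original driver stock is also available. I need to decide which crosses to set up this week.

Using the combined stock for everything is tempting, but then I would never see the knockdown by itself. Its good eyes only tell me that healthy tissue tolerates the reporter. In depleted tissue, that same chromosome could prevent a sluggish furrow from forming, and I would blame the wrong step.

So I need driver alone and driver plus RNAi, each with and without dpp-lacZ, at one temperature and preferably as siblings. I'll score furrow frequency, eye field area and the Elav-positive share of that area. If the RNAi effect changes with the reporter, I have a modifier.

My diagnosis will come from discs lacking the reporter. Photoreceptors at the posterior midline would mean that initiation happened, and lagging edges would suggest poor lateral reinitiation. Rearing at 18°C may make that easier to see. For Dpp activity, I'll stain those genotypes for phospho-Mad.

I don't know how likely interference is, since its frequency hasn't been established. If severity matches with and without lacZ, and there is room for it to worsen, I can use the convenient stock under those conditions.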